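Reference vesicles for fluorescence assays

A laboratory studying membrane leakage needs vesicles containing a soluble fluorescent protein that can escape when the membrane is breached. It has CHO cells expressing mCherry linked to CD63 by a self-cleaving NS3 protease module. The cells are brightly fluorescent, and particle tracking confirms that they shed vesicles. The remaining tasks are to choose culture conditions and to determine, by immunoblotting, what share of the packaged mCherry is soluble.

Grow the producer cells without the NS3 inhibitor asunaprevir, and regard the soluble share as settled at isolation. Uninhibited cleavage appears sufficiently slow for part of the fusion to be packaged intact and cut afterwards. Inhibiting production and removing the drug later seems more orderly, but gives vesicles whose cargo is nearly all anchored. Up to three days of warming does not correct this, for reasons that remain unknown.

Collect serum-free medium after 48 hours at 37°C. Purify at 4°C by differential centrifugation, iodixanol flotation and washing in PBS, then analyze immediately or freeze at −80°C. Fluorescence intensity cannot distinguish the two forms, so blot for mCherry and divide the free band by the sum of the free and fusion bands. Normalize free signal to particle number as well. Confirm enclosure with proteinase K, with and without detergent, checking that detergent really permits digestion of this compact protein.

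This guidance rests on limited evidence from Cre in 293 cells. Verify it in CHO cells alongside a culture given 3 µM asunaprevir and another expressing unanchored mCherry.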